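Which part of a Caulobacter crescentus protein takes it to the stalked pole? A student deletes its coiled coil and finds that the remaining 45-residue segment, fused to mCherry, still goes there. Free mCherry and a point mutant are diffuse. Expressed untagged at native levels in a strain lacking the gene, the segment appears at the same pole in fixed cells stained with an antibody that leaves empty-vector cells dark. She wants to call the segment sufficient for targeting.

A fusion's position reflects the fragment's own binding plus any help from its tag. Because mCherry can apparently pair fragments that have lost a coiled coil, mCherry images alone cannot separate those contributions, and one would compare monomeric GFP with its dimerizing mutants. Here, however, the untagged segment reaches the same pole. With no tag present, the tag's contribution is zero, so localization cannot depend on it. She can count polar cells as usual and report the segment as sufficient for targeting, with no further fusions.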